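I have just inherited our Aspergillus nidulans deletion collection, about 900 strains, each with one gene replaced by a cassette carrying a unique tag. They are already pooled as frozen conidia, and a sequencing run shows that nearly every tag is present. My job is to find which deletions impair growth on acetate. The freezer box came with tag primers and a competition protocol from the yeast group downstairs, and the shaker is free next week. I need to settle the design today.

Most people would follow that protocol, shaking the pool in flasks and extracting DNA from the mycelium. But yeast cells separate and remix, while my hyphae will stay attached and fuse. Lucky germlings may dominate the biomass, whether the mutations are deletions or insertions. Conidiation puts nuclei back into mixable packets. I should budget for replicate correlations near 0.1 from flasks and near 0.6 from new conidia grown on agar, so I will go from spore to spore.

1. I will revive the pool on rich agar with amino acids, nucleobases and vitamins, and collect fresh conidia.
2. I will save some as the reference and spread the rest on replicate acetate and glucose minimal plates. Glucose will expose strains that sporulate badly everywhere.
3. Once new conidia mature, I will harvest and mix them within each replicate, extract DNA and sequence the tags.
4. I will require three reads per tag and twenty per gene, summed over the compared samples. The insertion-library rule of keeping the central 90% of coding regions is unnecessary for complete deletions.
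5. I will compute log2(final relative abundance / reference relative abundance), averaging within genes.
6. I will call a defect when fitness is below −1.5 and fitness divided by its standard error is below −3, against both the reference and glucose. With one tag per gene, I need replicates to estimate that error, and I will retest hits individually.

The mechanism is unproven, and those rough correlations have thin support from another species, so a pilot comes first. I will check replicate agreement as well as loss of the isocitrate lyase mutant, because a positive control can work amid noise. I must also see that the pool conidiates on acetate, or this design cannot work. At least these conidia are uninucleate, which spares me purifying homokaryons.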